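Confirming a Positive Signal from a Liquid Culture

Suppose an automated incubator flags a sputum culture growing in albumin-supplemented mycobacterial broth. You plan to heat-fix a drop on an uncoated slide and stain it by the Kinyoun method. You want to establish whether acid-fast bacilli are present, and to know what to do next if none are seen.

**Problem.** An empty smear is weak evidence after heat fixation alone. About one positive culture in three reads negative that way.

**Cause.** Heating does a poor job of keeping dried broth on glass during staining, even with albumin in the medium.

**Remedy.** Air-dry a 1 cm smear, heat it for 2 hours at 65°C, and then give it UV-C, face up with nothing covering it. Try 10 minutes at about 3.5 mW/cm² in a crosslinker first, or no less than 4 hours under a biosafety cabinet's germicidal lamp. The albumin becomes a film that survives the stain, presumably pinning the bacilli down. Far more are visible, and false negatives all but disappear. Haze is normal. Handle the slide as viable material.

**Check.** Run two smears of known positive broth, one under a paper mask, and count 100 fields of each. If both rinse clean, review the dose and confirm that the supplement was added. Stain uninoculated medium to detect artifacts.

**Action.** Use UV-C on this culture's smear before accepting a negative reading.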